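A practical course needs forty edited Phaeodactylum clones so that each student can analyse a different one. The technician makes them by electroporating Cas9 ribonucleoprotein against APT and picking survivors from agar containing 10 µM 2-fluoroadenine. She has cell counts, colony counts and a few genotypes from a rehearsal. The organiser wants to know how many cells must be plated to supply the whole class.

Start with how a usable clone arises. Of N cells plated, a fraction e has lost both APT alleles, and a fraction r of those grows into colonies. The expected supply is N × e × r, so the class requires N = 40/(e × r).

Scaling directly from the rehearsal treats r as fixed, but r depends on the agar. Adding 5 µg/ml adenine to the 10 µM drug raises it substantially, while unedited cells remain suppressed. Neither adenine's toxicity to wild type nor the mutants' missing salvage enzyme predicts this, because neither measures how newly edited cells fare under selection.

The product e × r must therefore be estimated on supplemented plates. After two days of unselected recovery, divide a pilot equally between drug agar with and without adenine, since the magnitude of the effect rests on limited evidence. Include guide-free controls on both, which should remain empty. Wait at least two weeks, restreak and genotype both alleles.

With C colonies, a confirmed fraction f and n cells plated, yield is Y = C × f/n. Plate 40/Y cells, plus a margin, using the supplemented medium and its yield.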